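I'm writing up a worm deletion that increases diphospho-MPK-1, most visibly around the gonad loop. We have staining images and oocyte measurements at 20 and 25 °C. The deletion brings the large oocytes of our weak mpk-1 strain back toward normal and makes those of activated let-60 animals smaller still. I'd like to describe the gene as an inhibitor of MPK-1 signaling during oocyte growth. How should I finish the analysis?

Go ahead with that description. A bright loop causes trouble when it is the sole basis for inferring more output. Animals lacking rskn-1 have one, for example, but their mutation makes weak mpk-1 worse and activated Ras milder. Your deletion does the opposite in both backgrounds, which is just what losing an inhibitor should do.

Work with the data you have. Calculate mean oocyte size per animal, using the same oocyte positions throughout. At each temperature, compare each double mutant with its corresponding mpk-1 or let-60 single, and give the difference with a confidence interval. Show wild type and the deletion alone alongside them. Make these interactions the lead figure, since they carry the conclusion.

Present the staining next, labeled by region. Don't say that the loop signal itself shrinks the oocytes, because the Ras effect is linked to precocious activity in early pachytene. You also have no need for an analogy to lip-1, whose germline staining differs between labs. Keep the claim about oocyte growth, as you have worded it, and write it up.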